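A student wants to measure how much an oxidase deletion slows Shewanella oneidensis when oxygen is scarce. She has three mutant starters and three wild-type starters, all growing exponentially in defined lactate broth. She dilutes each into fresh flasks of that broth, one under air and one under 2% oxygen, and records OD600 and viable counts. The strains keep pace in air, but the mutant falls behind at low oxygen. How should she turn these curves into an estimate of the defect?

The usual approach is to compare growth slopes and attribute the difference to genotype. Its weakness is that a curve also depends on where the inoculum came from. We can derive whether that matters here.

Suppose a flask receives N0 cells, of which a fraction f begin dividing at rate μ after a lag L. If the others simply persist, the population after the lag is

N(t) = N0(1 − f) + N0 × f × exp[μ(t − L)].

A flat curve could therefore mean a tiny μ, a tiny f, or a lag longer than the experiment. This ambiguity matters when a respiratory mutant goes straight from rich agar to defined broth, where it may fail to start despite being capable of growth. Passage on a solid version of the broth is then worth testing.

Her inocula, however, were already multiplying exponentially in the same liquid. They faced neither new nutrients nor a move off agar, and the air flasks confirm that they tolerated dilution. With f near one and L near zero, the expression reduces to

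ln N(t) = ln N0 + μt.

The ordinary slope comparison is therefore right, and she proceeds as follows.

1. Subtract the medium blank and plot ln OD600 against time for each flask.
2. Select the straight portion, after the culture has adjusted to the gas and within the instrument's linear range.
3. Fit its slope to obtain μ. The doubling time is ln 2 divided by μ.
4. Check that viable counts rise in step, since turbidity also includes dead cells.
5. For each starter, calculate R = μ at low oxygen divided by μ in air.
6. Compare mean R between strains, reporting the variation among independent starters.

A reliably smaller R in the mutant means that oxygen scarcity slows it more than it slows wild type. No additional passage is needed.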